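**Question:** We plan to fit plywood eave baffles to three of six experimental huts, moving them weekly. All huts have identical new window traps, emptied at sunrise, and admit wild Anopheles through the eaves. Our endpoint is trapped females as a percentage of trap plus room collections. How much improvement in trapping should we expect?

**Best answer:** Most people would ask about worn traps leaking, but yours are new and identical.

Look instead at what you divide by. If a treatment lowers the denominator faster than the numerator, the quotient rises even as the thing you care about falls. In one mass spectrometry method, phosphorus depletes the reference ions more than it weakens the chlorine signal, so dividing by them overstates chlorine.

Your denominator includes the room collection, which baffles can reduce, possibly by hindering entry. You could gain about twenty percentage points with a flat or smaller trap catch, and mistake that for better trapping. Results differ between labs, so check in your own huts.

Let absolute numbers decide. Compare trap, room and total catches per hut-night, with confidence intervals adjusted for hut, sleeper and date. Suggest diversion only if the trap catch grows while the total holds or increases. If the room merely empties, report that as the reason for the higher percentage.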